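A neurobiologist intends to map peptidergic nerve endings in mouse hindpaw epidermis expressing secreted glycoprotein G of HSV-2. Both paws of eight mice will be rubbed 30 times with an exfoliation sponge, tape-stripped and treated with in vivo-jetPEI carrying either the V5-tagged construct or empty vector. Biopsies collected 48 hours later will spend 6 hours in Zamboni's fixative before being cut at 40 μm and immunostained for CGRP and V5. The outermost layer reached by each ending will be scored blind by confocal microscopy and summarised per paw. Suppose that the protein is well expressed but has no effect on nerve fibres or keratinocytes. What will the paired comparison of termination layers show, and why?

My first concern is the preparation of the skin. Thirty rubs and tape stripping remove cornified layers and can provoke inflammation, epidermal thickening and retraction or sprouting of endings, and jetPEI with DNA may add irritation. At 48 hours, endings may well sit differently relative to the layers than in untouched skin. But both paws receive all of this, along with the same fixation and sectioning. To create a paired difference, the injury would have to be consistently greater on the construct side, and I see no reason for that when the protein affects neither nerves nor keratinocytes. Uneven rubbing should just add scatter. Damage could make scoring impossible if it removed the living epidermis, but this treatment mainly affects the surface, and good expression suggests that plenty of viable tissue remains.

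Next I ask what doesn't cancel. Only one paw has V5 signal, which could reveal its identity or bleed into the CGRP channel. That would have to change layer assignments systematically, and diffuse secreted protein is unlikely to pass for thin, beaded axons under sequential confocal imaging. Scoring with the V5 channel hidden deals with the identity problem. Endings cut off at the faces of a 40 μm section will seem to stop early, but equally often in both paws.

I therefore expect no systematic difference in termination layers, with within-mouse differences scattered around zero. In both paws, most CGRP endings should stop in the living epidermis, largely in the spinous layer, with fewer reaching the granular layer. V5 staining will distinguish the paws, but an inert protein gives the fibres no reason to move, and any shift caused by the procedure is shared. The distribution will describe abraded, transfected skin, and will not necessarily match that of an untreated paw.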